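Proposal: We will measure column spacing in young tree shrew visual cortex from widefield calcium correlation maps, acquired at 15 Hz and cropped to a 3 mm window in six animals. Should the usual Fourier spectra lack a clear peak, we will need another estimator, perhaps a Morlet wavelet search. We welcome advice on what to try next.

Review: Your fallback replaces a method that can show nothing with one that always names a winner. When a pattern is missing, such a search settles on whatever structure remains, which may be the border of the data. In ferret cortex, featureless maps yield believable spacings, probably because the wavelets fit the mask's edge. I suspect the same could happen here, with six similar windows giving six similar, longish wavelengths that you would report as columns.

First plot correlation against distance in broadly filtered maps, looking for a dip and rebound. If you then use wavelets, remember that they can return a consistent spacing without any columns. Fill each shrew's mask with a constant correlation, repeat the identical fit, and compare real and uniform values with a paired test. Claim a spacing only if patches visibly repeat and the two values differ.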